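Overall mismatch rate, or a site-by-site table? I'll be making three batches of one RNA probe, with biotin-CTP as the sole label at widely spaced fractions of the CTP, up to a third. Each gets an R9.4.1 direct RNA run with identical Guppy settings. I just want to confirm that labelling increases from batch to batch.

Best answer: Whenever a detector reads neighbouring units together, the errors needn't appear on the altered one. Your label is a case in point: its extra mismatches fall mostly at U, probably because fragile U calls nearby give way. Anyone identifying the labelled base from those totals would pick the wrong one.

That may well happen in your runs, but it cannot change the order of the batches. A mismatch adds one to the overall count whether it lands on U or C, and you already know which base carries the biotin.

Use the overall rate. Plot it against input fraction, and look for a steady rise across the three batches.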